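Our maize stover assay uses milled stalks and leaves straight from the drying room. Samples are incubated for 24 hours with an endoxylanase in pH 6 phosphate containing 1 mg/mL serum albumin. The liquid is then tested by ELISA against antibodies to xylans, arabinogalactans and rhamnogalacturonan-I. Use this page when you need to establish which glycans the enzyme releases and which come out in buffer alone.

Most people would reach for the heat block and give every tube 5 minutes at 95 °C. With un-pretreated stover, that can deplete much of the soluble arabinogalactan and rhamnogalacturonan-I signal in digests and controls alike, leaving no sign of trouble. These glycans probably precipitate with attached proteins, so spinning first is unlikely to save them.

1. **Set up enzyme-only blanks and replicate no-enzyme stover controls, plus an extra control set to heat.** These distinguish reagent background, release by buffer and heat loss.
2. **Move the digests and the other controls onto ice for 5 minutes.** This is the critical step, because it slows digestion while leaving the vulnerable glycans dissolved.
3. **Centrifuge at 4,000 × g for 15 minutes at 4 °C, and filter cold through low-binding 0.2 µm membranes.** Stray particles would carry wall epitopes into the wells.
4. **Snap-freeze single-use aliquots and keep them at −80 °C.** The enzyme is still functional. Concentrate by lyophilizing if necessary.
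5. **Assay total sugar in one aliquot, and thaw the rest on ice when ready to coat.** Dry 300 ng of glucose equivalents per well for composition. Use a common dilution for release, since equal sugar loading masks differences in yield.
6. **Check heated against unheated controls for each antibody group.** Allow heat only where differences lie within replicate variation. The evidence is limited, albumin may contribute, and no correction factor exists.
7. **Test for digestion during drying.** Coat a clarified control containing a little soluble xylan, with and without enzyme added at the last moment. If enzyme lowers the signal, take xylan readings from a heat-inactivated aliquot, and pectin and arabinogalactan readings from an unheated one.
8. **Verify hydrolysis by reducing-sugar assay or mass spectrometry.** Short oligosaccharides wash off plates, so a successful digest may give a weaker xylan signal.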